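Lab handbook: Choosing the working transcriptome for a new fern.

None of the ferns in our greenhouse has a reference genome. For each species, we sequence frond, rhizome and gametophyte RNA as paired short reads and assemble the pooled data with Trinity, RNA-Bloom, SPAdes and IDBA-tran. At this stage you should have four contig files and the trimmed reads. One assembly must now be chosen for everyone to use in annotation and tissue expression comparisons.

A quick pick from one score can mistake a bloated assembly for the best one. RSEM-EVAL tends to track completeness and, even with its size penalty, accepts extensive duplication and misassembly. Switching to TransRate alone can reward an assembly that recovers far fewer whole genes. Their rankings can be almost opposite, so the choice of judge largely settles the contest.

1. Cut all files at a 200-base minimum and run both scores on identical reads, so that the inputs are comparable. Check whether the rankings agree. They sometimes do, results are mixed across labs, and these tendencies come mainly from model organisms and default settings.
2. Record single-copy, duplicated, fragmented and missing BUSCOs separately. A threshold on total completeness would let redundancy through again.
3. Compare duplicated BUSCOs and TransRate's fraction of uncovered bases. Lean assemblies may have a few percent duplicated BUSCOs, and very redundant ones around a third. Judge candidates against each other, since real isoforms and paralogs also count.
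4. Count complete BUSCOs and known plant proteins covered almost fully by one contig. Pooling contigs would conceal broken genes.
5. Let steps 3 and 4 settle any disagreement. This is the decision that matters most. Reject clearly fragmented or incomplete candidates, then choose the least redundant among those of similar completeness. Allow more redundancy for isoform discovery, and weight TransRate more when false transcripts are expensive.
6. If every sufficiently complete candidate is redundant, cluster or filter and evaluate again. Duplication should fall while complete genes remain. A worse RSEM-EVAL score alone is no reason to undo this.
7. Inspect contigs that match unrelated proteins, because even lean assemblies can contain many chimeras.
8. Log both scores and the trade-off you accepted. Our selection and cleanup rules are practical suggestions with untested effects on annotation and expression accuracy, so colleagues need to see your reasoning.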